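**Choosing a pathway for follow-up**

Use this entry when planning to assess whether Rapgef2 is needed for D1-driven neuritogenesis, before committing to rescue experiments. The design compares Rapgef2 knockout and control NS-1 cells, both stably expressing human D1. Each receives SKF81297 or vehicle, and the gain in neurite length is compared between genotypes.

This host makes dopamine, which activates the introduced D1 and drives outgrowth in vehicle. A small agonist gain can therefore mislead.

1. Put 10 µM reserpine in both genotypes' vehicle and agonist wells, to deplete dopamine while keeping D1 available.
2. Add 10 µM SKF81297 to agonist wells, because it restores outgrowth in control cells.
3. Include untreated parental and D1 cells to reveal the background.
4. At 48 hours, subtract each genotype's reserpine-plus-vehicle value to isolate its response.
5. Proceed to rescue experiments if controls respond and knockouts consistently respond less.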